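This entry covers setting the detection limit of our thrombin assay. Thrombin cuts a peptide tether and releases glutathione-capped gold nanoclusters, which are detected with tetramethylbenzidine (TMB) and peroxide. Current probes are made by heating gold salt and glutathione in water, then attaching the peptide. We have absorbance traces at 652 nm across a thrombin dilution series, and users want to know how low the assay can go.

Remake the reporter before fixing a limit, since clusters grown at their natural pH of about 2 are weak catalysts.

1. Combine 14.72 mL water, 2.00 mL fresh 20 mM chloroauric acid and 3.00 mL 20 mM reduced glutathione.
2. Add 280 µL 1 M NaOH and verify pH 10 before heating. This matters most, because alkaline growth raises cluster activity around thirtyfold.
3. Stir for 24 hours at 70 °C to form the clusters. Attach the cysteine-terminated peptide by adding it at 0.5 mM and heating for 12 more hours.
4. Remove free reagents with three exchanges into phosphate-buffered saline on 10 kDa filters, then filter at 0.22 µm.
5. Repeat the thrombin series with old and new probes. Develop with TMB and 1 M peroxide at pH 3, because the readout needs acid.
6. Estimate each limit as three standard deviations of the thrombin-free rate divided by the calibration slope.

Expect only a severalfold signal gain in the complete sensor. Supporting evidence is sparse, so quote the limit you measure.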